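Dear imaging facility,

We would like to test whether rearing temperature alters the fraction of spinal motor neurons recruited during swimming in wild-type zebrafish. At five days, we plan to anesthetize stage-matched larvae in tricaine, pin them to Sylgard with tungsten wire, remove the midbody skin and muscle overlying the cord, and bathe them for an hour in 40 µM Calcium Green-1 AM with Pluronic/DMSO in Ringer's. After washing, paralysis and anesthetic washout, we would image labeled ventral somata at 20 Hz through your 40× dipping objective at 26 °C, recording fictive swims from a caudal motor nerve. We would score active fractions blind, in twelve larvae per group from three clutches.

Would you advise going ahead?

An active fraction depends on both detecting activity and knowing which cells belong in the denominator. Detection looks reasonable. Imaging at 20 Hz will not resolve individual swim cycles, but calcium transients last long enough to show participation in a bout. Tricaine is washed out, paralysis limits movement, and the nerve recording confirms swimming. Testing both groups at 26 °C is also appropriate for comparing the lasting effects of rearing under common conditions.

The denominator is less secure. Calcium Green-1 AM enters cells without regard to type, and the ventral cord contains interneurons, progenitors and glia alongside motor neurons. Large primary motor neurons may be recognizable, but small secondary motor neurons overlap with interneurons in size and position. Many of those interneurons are also active during swimming, so activity cannot establish identity. A temperature effect on cell composition could therefore look like altered motor neuron recruitment.

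Bath loading compounds this problem. Removing muscle improves access, but AM esters tend to penetrate the intact larval cord poorly and favor superficial cells. Weakly loaded neurons could be scored as silent, while the dissection risks injuring the axons of the motor neurons being imaged. Normal output from a caudal nerve would not reveal either fault. Injecting the AM dye would improve penetration but leave identity unresolved.

The plan is quite likely to mislead as written, so one change is advisable: replace bath loading with retrograde labeling, using small injections of Calcium Green dextran into axial muscle about a day beforehand, at matched stages. This identifies motor neurons by their peripheral axons, works in wild-type fish and allows imaging without removing the overlying muscle. The rest can proceed as proposed, with the result expressed as the recruited fraction of backfilled motor neurons, since the injections sample only part of the pool.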